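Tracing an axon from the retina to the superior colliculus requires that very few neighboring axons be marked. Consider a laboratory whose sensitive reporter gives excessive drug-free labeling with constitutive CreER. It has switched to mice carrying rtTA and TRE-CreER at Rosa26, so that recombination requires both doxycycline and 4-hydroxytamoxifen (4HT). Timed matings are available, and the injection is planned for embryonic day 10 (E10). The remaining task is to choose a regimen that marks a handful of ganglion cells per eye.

Begin doxycycline at E2–E4, about a week before the injection. Although a day or two might seem sufficient to produce CreER, a Tet-responsive promoter left unused in the early embryo can become uninducible, probably through epigenetic silencing. Starting after about E5, or relying on promoter leak, can leave an entire 4HT dose series blank.

Schedule treatment from the plug date, since visible pregnancy comes too late. A reasonable trial regimen is 1 mg/mL in drinking water from E3 through E11. Inject 4HT once intraperitoneally at E10, varying only its dose between litters. Include a doxycycline-only control and a positive control receiving doxycycline from conception plus 4HT. Such early exposure is unsuitable for routine use because it allows some untimed recombination.

Classify retinas as blank, sparse (1–50 cells), or denser, and select the regimen with the most traceable specimens. Expect roughly a third to be blank even when it works well. If all are blank, verify the doxycycline start before increasing 4HT. The window is approximate, and each new reporter requires recalibration.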